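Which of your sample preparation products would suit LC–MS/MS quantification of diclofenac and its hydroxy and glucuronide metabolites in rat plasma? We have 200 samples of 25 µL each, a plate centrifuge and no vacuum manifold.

Protein precipitation in a 96-well plate suits this best and needs only your centrifuge. I don't sell products, but ordinary polypropylene deep-well plates or any major supplier's precipitation filter plates will work. Allow three for samples, standards and QCs, plus extras for validation.

Add 100 µL of cold acetonitrile containing 1% formic acid and diclofenac-d4 to each 25 µL sample. Mix for two minutes and spin at about 3,000 g for 15 minutes at 4 °C, or about 500 g for five minutes with filter plates. Dilute the extract with an equal volume of water to preserve peak shape.

The acyl glucuronide needs the most care, because it rearranges and hydrolyzes back to diclofenac at plasma pH. Acidify plasma to pH 3 to 4 with citric acid at collection, or as it thaws if already banked, and work on ice without methanol. Include a glucuronide-only QC to measure conversion, and separate it chromatographically from diclofenac, which it also yields in the source. Ascorbate helps protect 5-hydroxydiclofenac from oxidation.

If you see ion suppression, try a phospholipid removal plate, checking glucuronide recovery first. For more sensitivity, use polymeric microelution SPE, such as Waters Oasis HLB µElution, provided the plate stack clears your rotor.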